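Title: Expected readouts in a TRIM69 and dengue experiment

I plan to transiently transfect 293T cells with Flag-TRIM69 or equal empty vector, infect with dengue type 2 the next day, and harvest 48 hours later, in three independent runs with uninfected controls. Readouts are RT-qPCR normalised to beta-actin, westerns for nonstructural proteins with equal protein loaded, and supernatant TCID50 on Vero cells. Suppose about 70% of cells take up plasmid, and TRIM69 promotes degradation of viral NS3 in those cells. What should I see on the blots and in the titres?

Let's draw the well as two populations, with 70% of cells carrying TRIM69 and 30% unprotected. The blot pools protein from both, and TCID50 counts infectious virus released by both. NS3 supplies the viral protease and helicase, so losing it impairs polyprotein processing and RNA replication. We therefore expect the other nonstructural proteins to fall along with it.

What could hide that signal? The unprotected cells keep making virus. If both populations are equally infectable, even a complete block leaves roughly 30% of control output, a drop of about threefold or half a log. Reduced spread over 48 hours could enlarge the effect at low multiplicity, while incomplete degradation would shrink it. That is near the resolution of a routine TCID50, so we want closely spaced dilutions.

What could mimic it? If TRIM69 had no antiviral action, we would expect it to match empty vector, unless overexpression harmed the cells. To get a threefold drop from cell loss alone, we would have to lose most transfected cells, which would be obvious in the uninfected controls. Cell loss alone also would not readily lower viral protein at equal loading or viral RNA relative to actin. Subtler stress is possible, but we have no reason to think it dominates.

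So we should see a weaker but still visible NS3 band, weaker bands for the other nonstructural proteins, a steady loading control and no viral bands in uninfected lanes. Viral RNA and titres should fall too, with a rough estimate of two- to threefold, or 0.3 to 0.5 log, if degradation is efficient. Substantial remaining virus is what we expect from this mixed culture, even with strong restriction in each transfected cell.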